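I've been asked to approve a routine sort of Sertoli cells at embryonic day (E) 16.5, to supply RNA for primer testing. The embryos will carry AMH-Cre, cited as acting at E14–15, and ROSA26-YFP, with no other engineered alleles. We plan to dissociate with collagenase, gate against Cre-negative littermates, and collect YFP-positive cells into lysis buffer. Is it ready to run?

Autofluorescence would be most people's worry, but the littermates take care of that gate. What catches my eye is the reliance on a quoted deletion date. Those dates say only that something has happened by then, since earlier stages may have gone unexamined. This driver can label essentially all Sertoli cells by E12.5, and a floxed target's protein can vanish about a day later. Reports are mixed, so anyone needing its onset should check before E12.5.

Could an early start hurt me? It would have to spoil an untouched baseline or lengthen the time spent without a gene. I have no baseline and no knockout. The reporter stays on permanently, so a cell that recombined at E12.5 will be collected just like one that recombined at E14.5. I'll approve the E16.5 sort as written.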